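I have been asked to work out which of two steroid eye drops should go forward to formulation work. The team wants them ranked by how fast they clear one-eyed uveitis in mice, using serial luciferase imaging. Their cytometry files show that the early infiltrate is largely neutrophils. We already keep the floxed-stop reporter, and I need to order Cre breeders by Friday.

I cannot rank drops unless untreated disease stands out in a living mouse. S100A8-Cre is tempting, but it can leave the eyes indistinguishable despite plentiful neutrophils, making both treatments resemble vehicle. I'll order LysM-Cre and accept a broader myeloid signal. Surrounding tissue is bright and changes between visits, so each session's score will be (diseased eye flux − fellow eye flux) / head fur flux. Evidence for the choice is sparse. Before dosing, I'll check that untreated pilot scores exceed baseline and sham and follow cytometry.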